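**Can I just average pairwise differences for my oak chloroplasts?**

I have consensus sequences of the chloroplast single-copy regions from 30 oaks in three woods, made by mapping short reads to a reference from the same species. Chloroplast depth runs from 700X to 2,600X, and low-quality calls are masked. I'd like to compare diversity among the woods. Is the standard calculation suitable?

**Best answer:** Yes. Unequal depth causes trouble when some genomes have so few reads that real variants are missed or called as reference. You would then keep only genomes above the depth where genetic distance stops rising. Your lowest sample has 700X, far more than haploid calling needs, so keep all 30 trees. For each pair, divide the differences by the positions called in both, counting invariant positions too. Average those values within each wood to get π, and across woods if you also want Dxy.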